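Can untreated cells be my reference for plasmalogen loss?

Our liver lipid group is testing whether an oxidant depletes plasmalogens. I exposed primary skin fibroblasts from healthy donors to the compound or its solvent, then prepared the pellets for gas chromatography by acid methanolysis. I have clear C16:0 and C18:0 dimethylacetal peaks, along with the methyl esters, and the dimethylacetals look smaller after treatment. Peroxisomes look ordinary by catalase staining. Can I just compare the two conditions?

You can, and the usual paired comparison is appropriate. An untreated culture makes a poor reference when it is short of plasmalogens to begin with. That happens in the IHH hepatocyte line, where absence of PEX7 keeps alkyl-DHAP synthase outside peroxisomes even though catalase looks normal. HepG2 stocks can also be very low in plasmalogens. Your samples are healthy donor skin fibroblasts, the very cells those lines would be checked against, so you need no extra import tests or replacement model.

For each sample, divide the C16:0 dimethylacetal peak area by the C16:0 methyl ester area, and do the same for C18:0. Within each donor, calculate the percentage decrease as 100 × (1 − treated ratio / solvent ratio). Average technical replicates first, then summarize across donors with a confidence interval.

Use ratios because raw peaks also shrink when a dish yields fewer cells. As in any oxidant experiment, check viability and process each pair together. A consistent decrease then supports the straightforward reading that treatment lowered relative plasmalogen content.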